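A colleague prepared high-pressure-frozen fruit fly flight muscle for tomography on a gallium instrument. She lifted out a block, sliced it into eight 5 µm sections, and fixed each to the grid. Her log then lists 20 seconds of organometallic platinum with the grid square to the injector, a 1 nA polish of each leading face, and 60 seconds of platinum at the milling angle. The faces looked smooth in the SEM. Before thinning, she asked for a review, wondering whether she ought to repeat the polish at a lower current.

The preparation is sound, and she can go on to thinning without polishing again.

A polished and coated face can still produce curtains, the thickness streaks along the milling direction, if the section's top was bare during polishing. The likely reason is that the beam carries the top's irregularities down the face as grooves, which the coating inherits. A lower current does not cure that, and platinum applied to the original block does not cover surfaces cut afterward.

Her log, however, places a deposition onto the tops after slicing and before polishing. The beam entered through a protected surface, and under that condition 1 nA is sufficient. The smooth faces are consistent with this.

The full routine follows, and she has completed its first four steps.

1. Secure every section to the grid.
2. Coat the tops for about 20 seconds, with the grid perpendicular to the injector.
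3. Turn the grid perpendicular to the ion beam, polish with a cleaning cross-section at 30 kV and 1 nA, set about 4 µm deep, and inspect the faces.
4. Coat the faces for about 60 seconds at a milling angle near 10°.
5. Mill to 2 µm at 1 nA, then to 1.4 µm at 0.5 nA, 800 nm at 0.3 nA, and 500 nm at 0.1 nA.
6. Bring each lamella to 150–200 nm at 50 pA, overtilting by 0.4–0.8° so that the rear thins evenly.

These settings have only qualitative support, from plant roots on one instrument, and other laboratories have had mixed outcomes. She should therefore finish one muscle section first and confirm that a thin front layer of platinum survives. In the cryo-TEM, that layer should be free of voids, with few streaks behind it. Nothing in her log calls for a change of plan.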